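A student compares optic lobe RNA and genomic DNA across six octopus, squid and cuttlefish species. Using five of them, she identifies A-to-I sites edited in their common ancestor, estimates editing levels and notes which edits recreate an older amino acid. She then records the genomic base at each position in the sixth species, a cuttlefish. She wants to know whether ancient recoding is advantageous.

Question 1. Should she discard edits that recreate older amino acids?

She should not. They reveal that G was once acceptable, which both compensation and adaptation predict. Other sites may also prefer G now.

Question 2. What should she calculate instead?

She counts nonsynonymous and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw). She assumes that weak sites prefer A and that stronger unwanted editing is purged at least as well. Without any benefit from editability, at most NA = S × Nw/Sw strong sites prefer A, and the rest prefer G. With background nonsynonymous and synonymous A-to-G rates RN and RS, the cuttlefish should show at least NA × RN + (N − NA) × RS replacements. She simulates this total with sampling error, taking P as the fraction at or below her count.

Question 3. What would too few replacements mean?

They would support adaptation among shared, strong sites as a class. Laboratories' findings conflict, however, so she should separately alter the species included and her criterion for ancestral editing.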